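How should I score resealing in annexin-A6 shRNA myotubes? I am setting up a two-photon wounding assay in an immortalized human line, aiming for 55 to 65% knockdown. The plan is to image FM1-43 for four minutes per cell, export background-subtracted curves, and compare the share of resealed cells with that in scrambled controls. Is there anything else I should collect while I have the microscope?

Roughly half of short dye curves from this kind of knockdown end up creeping upward or flattening very high, which tells you neither that the cell sealed nor that it failed. The later difference is much plainer: about two thirds of wounded knockdown myotubes let go within the hour, versus around a tenth of wounded controls. Scoring only unmistakable leaks risks missing much of the effect. That picture comes from one line with one shRNA, and other labs' results are mixed, so confirm it on your setup.

Collect coordinates. Plate on gridded glass and record each target plus unwounded neighbors in both groups. Start setting your dye boundaries from controls wounded with and without calcium. Call low plateaus repaired and big ongoing rises unrepaired, and leave the others undetermined.

Then revisit every coordinate an hour after wounding. Never discard a cell because it has disappeared, as that is your outcome. Disappearance isn't proof of a repair defect, so add a viability stain, match losses to their curves, and check specificity by rescue.

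Don't trust attachment if unwounded cells also leave or dead ones stick. Otherwise, if your curves are ambiguous, publish the fraction lost across independent experiments with viability and all three dye classes.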